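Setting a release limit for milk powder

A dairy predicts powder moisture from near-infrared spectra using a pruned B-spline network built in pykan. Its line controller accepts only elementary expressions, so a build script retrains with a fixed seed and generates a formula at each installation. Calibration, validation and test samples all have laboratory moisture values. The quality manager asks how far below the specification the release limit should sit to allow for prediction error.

A safety margin must come from the errors of the exact equation installed. This script may install a different one each time, because symbolic conversion can vary from excellent to unusable even when the seeded network reproduces. First secure one equation.

Generate candidates from about ten seeds. For three or more, including the poorest and the intended choice, make about six identical runs spanning the same and new processes, verifying that the network is unchanged. Always refresh activations with the full calibration set before conversion, follow with about 200 joint refitting steps without sparsity, and archive the result.

Calculate validation fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))², where e denotes formula output and n network output. Discard and count candidates below about 0.5. This tentative screen catches only disasters, so choose among survivors by validation error.

Only then open the test set. Set the margin from an upper quantile of laboratory minus predicted moisture near the specification, matched to the acceptable risk. Install the archived coefficients everywhere, and treat any regenerated formula as a new calibration.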